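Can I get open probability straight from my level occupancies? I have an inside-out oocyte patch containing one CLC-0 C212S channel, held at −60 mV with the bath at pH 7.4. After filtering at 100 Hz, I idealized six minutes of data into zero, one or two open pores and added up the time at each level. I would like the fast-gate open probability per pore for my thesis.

Yes. Use Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂), where each T is the total time with that many pores open.

This formula underestimates Po when slow-gate closures add to the zero-current time. That happens in Y512A, which still inactivates frequently at your voltage and pH, and it becomes a concern for either mutant at pH 5. Such records need zero-current events longer than about five fast closed-time constants removed first.

You have C212S at pH 7.4 and −60 mV, where slow closures are essentially absent, so use your totals as they stand.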